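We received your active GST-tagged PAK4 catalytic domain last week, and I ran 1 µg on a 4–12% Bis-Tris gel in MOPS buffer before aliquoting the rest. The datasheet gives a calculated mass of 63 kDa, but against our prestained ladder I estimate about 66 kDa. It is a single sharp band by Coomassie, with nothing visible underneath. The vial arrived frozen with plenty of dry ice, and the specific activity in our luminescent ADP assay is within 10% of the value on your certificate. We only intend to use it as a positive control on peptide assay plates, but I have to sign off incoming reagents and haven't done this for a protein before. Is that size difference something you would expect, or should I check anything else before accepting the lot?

Yes, that difference is expected, and I would accept the lot. An apparent mass of 66 kDa is within 5% of the calculated value, and SDS-PAGE is usually only accurate to about 5 to 10%. Prestained ladders are particularly approximate because the dye alters their migration, and their apparent sizes differ between buffer systems.

The checks that matter have all passed. The vial arrived frozen, the single sharp band shows no evident degradation or free GST (about 26 kDa), and the activity matches the certificate within normal assay variation. Nothing further is needed for a positive control.

For the sign-off, you could write: "Received frozen on dry ice. Single band at approximately 66 kDa by Coomassie, consistent with the calculated 63 kDa. Specific activity within 10% of certificate. Accepted." File that with the lot number, certificate and gel image.

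Keep the aliquots at −80 °C, thaw each once on ice, and make working dilutions fresh in buffer containing about 0.1 mg/mL BSA to limit losses to plastic. It is worth reserving a couple of aliquots so that you can compare your next lot on the same plate.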